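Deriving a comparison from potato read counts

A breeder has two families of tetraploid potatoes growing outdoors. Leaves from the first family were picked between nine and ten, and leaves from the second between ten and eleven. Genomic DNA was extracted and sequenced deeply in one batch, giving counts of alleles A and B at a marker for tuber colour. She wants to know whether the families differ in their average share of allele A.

Begin with what produces a read. The expected count for an allele is its number of template molecules multiplied by a recovery factor.

For RNA, template numbers depend on each allele's response to the conditions at picking. Unequal responses survive division, so families picked in succession would be confounded with time. Here the templates are genomic DNA. A plant with d copies of A has 4 − d copies of B at any hour, and picking time drops out of the derivation.

With a common recovery factor k, the expected counts are kd and k(4 − d). The expected share of A is therefore

p = kd/[kd + k(4 − d)] = d/4.

Given a reads of A among n in total, estimate p as a/n, with a counting variance of p(1 − p)/n. Check that the estimates cluster near multiples of one quarter, since unequal mapping would displace them.

Then average the shares within each family and compare the means, using the standard error √(s₁²/m₁ + s₂²/m₂), where s² is the variance among plants and m is their number. The leaves already collected serve perfectly well, with no adjustment for order.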